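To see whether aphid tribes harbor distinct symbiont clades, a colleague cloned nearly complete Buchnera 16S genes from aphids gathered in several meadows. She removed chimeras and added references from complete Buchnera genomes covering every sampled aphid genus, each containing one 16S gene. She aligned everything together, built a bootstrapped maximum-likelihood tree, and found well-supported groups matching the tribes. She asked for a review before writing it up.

Her pooled analysis is appropriate. Combining cloned 16S sequences becomes misleading when a bacterium carries several divergent copies of the gene, as Endozoicomonas can. Different clones from the same organism may then fall on different branches, and uneven recovery of those copies among hosts can pass for specificity. In that case, both clones and references have to be sorted by copy type before a tree is built.

Here the reference genomes cover all the sampled host genera, and each has a single 16S gene. Her clones and references therefore represent the same locus. There is no second copy that could account for the groups, and trying to filter by type would only discard real differences among symbionts.

She should keep the full alignment and proceed with the write-up, giving the substitution model, rooting and bootstrap values, and showing the host and meadow for each tip. The supported groups can be read in the ordinary way, as Buchnera lineages associated with the aphid tribes she sampled.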